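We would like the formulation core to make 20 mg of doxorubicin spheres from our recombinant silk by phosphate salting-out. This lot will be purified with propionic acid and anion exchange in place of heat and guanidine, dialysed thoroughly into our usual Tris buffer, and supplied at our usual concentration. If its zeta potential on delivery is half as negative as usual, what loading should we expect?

Leftover acid upsetting the pH is the obvious fear, but thorough dialysis into your usual buffer deals with that. Less safe is the assumption that charge measured before assembly survives it. Purification can alter a protein's conformation, and probably therefore which residues a particle buries or displays.

Scaling down from your delivered solution would probably underestimate loading, leaving you with more drug per milligram than you thought. Without a guanidine step, acid-purified silk can give porous spheres with about double the negative potential and 1.7 times the doxorubicin, even though the dissolved protein is less negative. That estimate is tentative and may not transfer between silks.

Please send some old stock too. We will form both sets together, read their zeta potentials in 10 mM NaCl, and incubate 1 mg of each overnight in 1 ml of 25 µg/ml doxorubicin. Label your lot with the measured loading: the fall in concentration, times volume, divided by sphere mass.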